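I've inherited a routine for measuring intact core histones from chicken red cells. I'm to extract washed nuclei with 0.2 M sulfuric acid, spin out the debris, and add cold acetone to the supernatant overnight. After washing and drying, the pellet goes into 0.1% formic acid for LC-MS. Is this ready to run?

Protein will spend hours in a potentially reactive solvent before I weigh it. Whenever preparation adds pieces to a molecule, the original reads low and the sample looks more varied than it was. Histones eluted from gels into basic SDS buffer suffer this way: acetone precipitation gives them +98 Da satellites, probably because base turns acetone into condensation products that attack protein.

That route needs base, so I'll trace the pH. The supernatant is strongly acidic when the acetone goes in, nothing neutralises it, and the dried pellet dissolves in acid again. The histones' amino groups stay protonated and unreactive throughout. This is the long-established way of collecting histones from an acid extract, and the gel-eluate problem gives me no reason to replace it.

The plan is ready. I'll precipitate overnight, wash, dry and inject as written.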